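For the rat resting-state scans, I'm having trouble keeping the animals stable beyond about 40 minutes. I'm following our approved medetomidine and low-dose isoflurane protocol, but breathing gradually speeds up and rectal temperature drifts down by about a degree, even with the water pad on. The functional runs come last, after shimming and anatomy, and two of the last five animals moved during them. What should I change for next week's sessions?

The sedation is most likely lightening, as faster breathing and movement suggest. Move the functional runs ahead of anatomy, once shimming is done and physiology has settled, at a consistent time after the bolus.

Check the infusion for leaks, a displaced cannula or unprimed line, and confirm isoflurane delivery. If you give only a bolus, ask your vet about continuous infusion, commonly 0.1 mg/kg/h for medetomidine (half that for dexmedetomidine). Changes beyond your approved range need an amendment.

Treat the cooling separately. Warm from induction, cover the animal, insulate the water lines and add feedback-controlled warm air if needed, aiming for 37 °C.

Pilot one rat with pulse oximetry. Rising heart rate suggests lightening, while falling saturation means checking the airway and oxygen. Until it's stable, keep sessions under 40 minutes.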